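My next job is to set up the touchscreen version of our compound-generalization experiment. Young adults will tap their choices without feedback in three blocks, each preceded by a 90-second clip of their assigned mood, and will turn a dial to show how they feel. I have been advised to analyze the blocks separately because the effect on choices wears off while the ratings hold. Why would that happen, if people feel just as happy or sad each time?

The cause is unsettled. Perhaps novel stimuli draw more attention, giving mood more influence early, or perhaps repetition settles people into a fixed rule. Either way, the choice effect in this task does fade while ratings hold, and pooling three blocks would cost me roughly a third to a half of it.

I'll fit the taps with a mixed-effects logistic regression on group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their interaction. I'll report the group coefficient as the first-block effect and judge persistence from the interaction, whatever the dial says.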